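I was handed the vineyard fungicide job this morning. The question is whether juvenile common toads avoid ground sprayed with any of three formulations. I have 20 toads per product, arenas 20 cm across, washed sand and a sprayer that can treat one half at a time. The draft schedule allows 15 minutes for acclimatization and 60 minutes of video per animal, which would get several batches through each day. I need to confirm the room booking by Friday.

The weak point is those 60 minutes. Some toads will probably not budge, and any avoidance that depends on where they finally rest will have had little chance to appear. I could get about 50% for a fungicide that they shun over a whole day, and neither extra frames nor extra toads would rescue that.

I will therefore book the room for 24-hour runs and borrow infrared lamps. If scoring becomes a burden, I can take one position every 15 minutes. That should move the mean by only around a percentage point, though a marginal effect might lose significance.

After removing a 2.5 cm central strip, I will compute 100 × sprayed time / (sprayed time + clean time) per toad. Each formulation gets a Wilcoxon signed-rank test against 50%, with false discovery rate control across the three.

The shortest adequate run is not known, so I also want hourly and cumulative plots, plus a check that each toad entered both halves. If the cumulative curve is still sloping at the end, I will need longer runs. I had better reserve some spare days.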